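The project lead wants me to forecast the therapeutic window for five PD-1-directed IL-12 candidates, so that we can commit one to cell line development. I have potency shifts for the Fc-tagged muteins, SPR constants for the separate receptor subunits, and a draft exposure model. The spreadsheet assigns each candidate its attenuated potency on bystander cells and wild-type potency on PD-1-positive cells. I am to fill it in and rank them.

The whole ranking rests on that return to wild-type potency. As written, the weakest mutein wins automatically. But anchoring probably repairs only a failure to land on the cell. A mutein that lands normally and then signals badly could gain nothing, while also being soaked up by bystanders. Subunit SPR won't settle which kind I have.

My first request will be flow binding curves for the five Fc proteins and wild type on cells with the full receptor, corrected against receptor-negative cells and repeated on activated T cells. Normal binders get a provisional targeting gain of one. Those with greatly diminished binding and surviving high-dose activity get priority for paired fusions.

For each pair, I'll enter the measured gain, EC50(irrelevant fusion) / EC50(PD-1 fusion), since fold attenuation cannot stand in for it. I also need bead-calibrated counts to see whether our reporters have a PD-1-to-receptor ratio like that of tumor-infiltrating T cells. Few designs support the binding rule, so any row without a measured gain will be labeled an assumption.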